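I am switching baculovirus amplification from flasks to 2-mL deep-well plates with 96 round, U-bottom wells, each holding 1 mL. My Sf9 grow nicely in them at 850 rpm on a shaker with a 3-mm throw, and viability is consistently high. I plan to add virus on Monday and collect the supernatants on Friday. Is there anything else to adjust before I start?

Yes, raise the speed to about 1,200 rpm and leave it there all week. Infection makes Sf9 swell, and sinking speed rises with diameter squared. A setting that suits healthy cells can therefore let infected ones settle, giving inconsistent virus stocks. Hi5 need the faster shaking too, should you use them later.

The recommendation comes from a single lab, so verify it once your cells have enlarged. Stop the shaker, sample the upper liquid immediately, then resuspend and sample again. The counts should match, with good viability and a dry seal.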